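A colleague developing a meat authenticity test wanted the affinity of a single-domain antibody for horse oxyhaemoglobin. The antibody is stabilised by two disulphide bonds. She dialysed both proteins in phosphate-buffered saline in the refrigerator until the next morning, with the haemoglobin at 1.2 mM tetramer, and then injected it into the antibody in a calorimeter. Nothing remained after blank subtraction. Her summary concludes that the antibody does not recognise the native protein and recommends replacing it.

The recommendation is premature. A night at millimolar concentration without reductant can make oxyhaemoglobin fail in a binding experiment, refrigerated or not. Superoxide and peroxide from autoxidation are the likely culprits.

The usual protection is dialysis with fresh 1 mM β-mercaptoethanol, but that could compromise this antibody's disulphides. She should instead take fresh samples of both proteins, gel-filter them into the same reductant-free buffer and use them without delay. The cell should hold 20–40 μM haemoglobin and the syringe 600–800 μM antibody, with an antibody-into-buffer run subtracted before fitting. The haemoglobin then never sits concentrated for long, although poor antibody solubility could prevent saturation.

This problem is known from just one receptor system, so she should check that it applies here. If an established binder recognises the fresh horse haemoglobin but not her dialysed stock, the first preparation was at fault.

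Should the new titration also be flat, she can try another temperature to expose a near-zero binding enthalpy, followed by a pull-down. Until then, she should keep the antibody.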